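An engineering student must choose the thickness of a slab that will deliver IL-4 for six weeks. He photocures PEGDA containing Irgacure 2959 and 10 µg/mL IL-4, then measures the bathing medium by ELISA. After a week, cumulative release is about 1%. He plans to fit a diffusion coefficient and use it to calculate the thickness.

**What would a quick fit get wrong?** It would interpret missing protein as slow diffusion, although curing radicals probably damaged or tethered most of this dilute load.

**Which slabs should he measure instead?** He should cure blanks containing 5% 3-sulfopropyl acrylate potassium salt, wash for five days, sterilise and rinse. Loading follows in five volumes of 2 µg/mL IL-4 for 24 hours at 37 °C.

**How should he pursue six weeks?** He should vary the anionic monomer, which retains positive IL-4, and normalise release to measured uptake before modelling thickness.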